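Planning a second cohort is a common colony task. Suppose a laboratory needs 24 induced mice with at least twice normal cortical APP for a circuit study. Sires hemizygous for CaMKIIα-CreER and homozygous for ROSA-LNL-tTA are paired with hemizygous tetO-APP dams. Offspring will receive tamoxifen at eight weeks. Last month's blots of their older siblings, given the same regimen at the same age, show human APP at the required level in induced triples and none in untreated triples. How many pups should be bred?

A hasty answer of 96 pups would account for inheritance but leave nothing for induction losses or controls. It would be equally mistaken to delay the work for a comparison of converter lines.

Such caution belongs to untested combinations of driver, converter and responder. In those, a converter that performs well with a reporter may yield nothing, as ztTA can with neuronal CreER and tetO-APP. Here, however, the older siblings carry the same three alleles, received the same treatment and made the protein. The whole chain works in this colony, so ordinary breeding arithmetic applies.

1. Find the fraction of useful pups. Every pup inherits the converter, half inherit the driver and half inherit the responder. With unlinked loci, the fraction of triples is 1 × 1/2 × 1/2 = 1/4.
2. Allow for losses during induction. Use the colony's records where possible. With intensive tamoxifen dosing in young adults, about one in ten is a reasonable allowance, so induce 24/0.9, rounded up to 27 mice.
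3. Add four untreated triples to monitor leak, bringing the requirement to 31.
4. Divide by the useful fraction. The laboratory needs 31 × 4 = 124 pups, or about 18 litters if it usually weans seven per litter. This is an average, so keep the pairs together until genotyping confirms the count.
5. Set aside age-matched nontransgenic mice of the same background, since these parents produce none.
6. Keep the induction age and regimen unchanged, because the siblings' results apply to those conditions.
7. At harvest, confirm expression as usual. Blot with Y188 and divide each APP/GAPDH ratio by the nontransgenic mean ratio.

The laboratory can begin breeding toward roughly 124 pups now, using the siblings' APP level as its planning value.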